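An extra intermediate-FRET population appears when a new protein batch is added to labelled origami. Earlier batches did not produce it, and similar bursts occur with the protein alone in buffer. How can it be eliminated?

The new batch almost certainly carries a fluorescent contaminant, since the bursts appear without any labelled origami. The lasting fix is to clean up the protein, although you may also be able to exclude the bursts in analysis.

First find the source by measuring the new batch's storage buffer alone at the same dilution, alongside the old and new protein. If the buffer gives bursts, remake it with fresh reagents, paying particular attention to glycerol, detergent and any BSA, and exchange the protein into it with a desalting column.

If the buffer is clean, spin the protein at about 20,000 g for 15 minutes in the cold and measure the supernatant. Large aggregates, which tend to give unusually long, bright bursts, should disappear. If the signal remains, run size exclusion on a thoroughly cleaned column that has never seen labelled material, since dye carried over from shared equipment is an easy way to spoil a batch. Check individual fractions on the microscope before pooling, and rinse concentrators before use. Anything that still follows the protein is probably bound to it or copurifying, so try ion exchange or heparin with a salt gradient. Failing that, make a fresh preparation with a longer high-salt wash.

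To rescue existing data, use alternating or pulsed interleaved excitation if you recorded it. A dual-channel burst search and a stoichiometry gate of roughly 0.3 to 0.7 will usually reject the contaminant, which tends to give little signal under red excitation. Apply identical gates to the protein-only file to see how much survives. Using the lowest protein concentration that saturates binding also helps. Don't cut on FRET efficiency itself, because that would remove real intermediates too.

You can call it fixed when protein alone, at working concentration, gives about the same burst rate as the old batch. Recheck concentration and binding activity after the cleanup, and keep an aliquot of a good batch as a reference for future preparations.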